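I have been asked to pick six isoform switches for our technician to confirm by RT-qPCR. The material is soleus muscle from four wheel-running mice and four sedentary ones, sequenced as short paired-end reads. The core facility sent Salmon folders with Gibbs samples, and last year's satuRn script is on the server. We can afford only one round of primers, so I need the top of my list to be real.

Four per group leaves satuRn little power, so I will use diffSplice in edgeR 4.6 or later. Reads shared between isoforms inflate variance, so I will import with catchSalmon and compute `catch$counts / catch$annotation$Overdispersion` before filtering, normalizing and running glmQLFit. Primer targets will come from the diffSplice t-tests. Division also helps limma and DEXSeq, but barely helps DRIMSeq and worsens satuRn's rankings, so any satuRn run gets raw estimates. Other labs report mixed results, so I should check that division returns ambiguous transcripts to the dispersion trend.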